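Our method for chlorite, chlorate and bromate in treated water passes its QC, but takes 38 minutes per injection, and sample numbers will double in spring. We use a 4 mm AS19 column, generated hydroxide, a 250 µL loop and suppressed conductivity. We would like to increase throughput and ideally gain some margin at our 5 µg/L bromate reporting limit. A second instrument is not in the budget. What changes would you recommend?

I would keep the AS19 and shorten the gradient first. Chlorate, your last analyte, typically elutes at around 15 minutes, so much of your run is probably spent clearing sulfate and phosphate and re-equilibrating.

- Keep the present conditions until chlorate and any surrogate have eluted, which protects the separation of chlorite, bromate and chloride.
- Step to 60–70 mM hydroxide for 3–4 minutes, checking that your suppressor is rated for this and setting its current to match.
- Return to starting strength for 5–6 minutes, and load the next sample during the run.

That should give a cycle of about 25 minutes. Raising the flow from 1.0 to 1.2–1.3 mL/min, with the step times scaled accordingly, could bring it near 20. Check the pressure limits, and allow for the extra suppressor current needed.

For bromate, work on noise first. The stronger wash needs more current, which can roughen the baseline, so use no more than recommended and try external water regeneration if you currently recycle. Then try a 400–500 µL loop. This should give up to twice the signal, provided bromate stays resolved in your highest-chloride water.

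Change one thing at a time, using that water spiked with 5 µg/L bromate and your highest usual chlorite. Drifting early peaks mean you need longer equilibration, while broad peaks in a following blank mean the wash is too short. Once settled, repeat your calibration, detection limit, reporting limit and matrix recovery checks, and confirm that your accredited method permits the changes.

If resolution suffers, the 4 µm AS19 gives sharper peaks, although its higher pressure may restrict flow. If sensitivity remains the problem, post-column reaction with absorbance detection, as in EPA 326.0, measures bromate below 1 µg/L, at the cost of extra hardware and upkeep.

Before pushing the flow, count the injections you need. A 25 minute cycle allows about 57 a day including QC, so overnight and weekend running may cover spring.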